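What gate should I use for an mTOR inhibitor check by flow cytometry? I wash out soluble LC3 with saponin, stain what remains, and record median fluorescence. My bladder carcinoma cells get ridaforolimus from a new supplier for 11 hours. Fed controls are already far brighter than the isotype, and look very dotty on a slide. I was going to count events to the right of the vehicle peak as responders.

Your fed controls are already dotty, which suggests high basal autophagy. In such cells, mTOR inhibition can accelerate autophagosome disposal enough to shift the peak left, and your gate would miss the response. The evidence comes from one line at a high dose, so first run trusted drug three times at your dose and timing. Set the direction and limits from its treated-to-vehicle median ratios among viable cells. Add chloroquine-only and drug-plus-chloroquine tubes. Accept a matching leftward shift only if chloroquine alone raises the signal, chloroquine prevents the shift, and drug alone eliminates phospho-S6.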